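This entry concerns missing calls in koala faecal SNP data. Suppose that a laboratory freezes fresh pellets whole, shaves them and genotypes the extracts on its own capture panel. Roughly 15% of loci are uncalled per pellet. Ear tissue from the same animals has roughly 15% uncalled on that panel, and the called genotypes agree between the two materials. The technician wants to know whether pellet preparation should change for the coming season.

Compare the pellets with tissue before altering anything. Shaving frozen koala pellets ordinarily leaves about two thirds of loci uncalled, far more than tissue. The remedy for that gap is to shake a fresh pellet in lysis buffer, remove it and immediately freeze the liquid for extraction. Here, however, pellets already equal tissue in completeness and give the same genotypes. Whatever causes the remaining missing calls, there is no shortfall relative to tissue for a wash to recover. Continue freezing and shaving next season.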